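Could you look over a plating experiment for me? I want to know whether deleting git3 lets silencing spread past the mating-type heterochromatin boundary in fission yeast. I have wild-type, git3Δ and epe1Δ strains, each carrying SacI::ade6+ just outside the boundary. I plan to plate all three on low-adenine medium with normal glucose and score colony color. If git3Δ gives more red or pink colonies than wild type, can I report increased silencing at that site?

A silencing readout tells you how silent a reporter is, and turning that into a statement about memory requires knowing how silent it was at the start. This causes trouble when git3Δ is used with the TetR-Clr4-SET/tetO-gfp+ system. The deletion weakens silencing of that reporter before tetracycline releases the initiator, so later GFP-off fractions cannot be read simply as inheritance.

Your experiment has no release step and makes no claim about memory. You are asking how silent a gene beside a native boundary is, and colony color answers that directly. The weakness at the synthetic reporter does not extend to heterochromatin in general. At your site, git3Δ increases silencing, though less than epe1Δ does.

Plate the three strains on the same batch of low-adenine medium, incubate them together, and count red, pink and white colonies. Silencing ade6+ makes red pigment accumulate, while expressing it leaves colonies white. Wild type is your reference and epe1Δ is your positive control. Go ahead and report an excess of red or pink colonies as increased silencing beyond the boundary.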